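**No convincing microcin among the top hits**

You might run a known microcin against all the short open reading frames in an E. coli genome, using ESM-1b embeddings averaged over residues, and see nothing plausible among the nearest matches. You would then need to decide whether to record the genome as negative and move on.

Most people would first try a different query. Several queries are worth using, but if the search ranks by cosine distance, a real microcin can stay out of the top five with all of them.

**Change the metric.** Take the differences between query and candidate coordinates, and either sum their absolute values (Manhattan) or take the square root of their summed squares (Euclidean). Put the smallest first. This brings back the target in about nine searches out of ten.

**Remove any scaling to unit length.** With it, Euclidean distance returns the same list as cosine.

**Run a positive control.** Not every lab sees the same results, so search a whole genome containing known microcins with all three metrics, discarding self-matches.

**Act on the control.** If all three miss, draw no conclusion about absence, inspect the embeddings, and make sure extraction covers 30–150 residues in six frames. If cosine matches the others, it can stay, and if it alone misses, retire it. Rerun your genome with a passing metric, and record "not detected" if there is still no credible candidate.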